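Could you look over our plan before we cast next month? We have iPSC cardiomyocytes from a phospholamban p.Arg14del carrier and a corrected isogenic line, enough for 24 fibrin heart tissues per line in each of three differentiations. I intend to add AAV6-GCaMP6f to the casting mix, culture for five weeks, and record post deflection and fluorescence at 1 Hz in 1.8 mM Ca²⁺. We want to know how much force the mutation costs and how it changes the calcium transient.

The usual design puts the sensor in every tissue and expects its effects to cancel, but that requires both genotypes to respond alike. Weeks of Ca²⁺ binding by GCaMP6f can relieve stress and raise force in p.Arg14del tissue while weakening controls a little. You could lose half or more of the deficit and still have beautifully consistent replicates.

Treat the sensor as an intervention, and take your main result from tissues that never receive it.

1. In every differentiation, assign eight tissues per line to no virus, eight to empty AAV6 and eight to AAV6-GCaMP6f at the same dose.
2. At five weeks, measure deflection in all arms under your planned conditions. For each arm, R is mean mutant force divided by mean corrected force. The mutation's cost is 1 − R in the no-virus arm.
3. Check for transduction effects by comparing empty AAV6 with no virus.
4. Estimate I = R(sensor) / R(empty vector). Obtain its confidence interval by back-transforming the genotype-by-vector interaction on log force, with differentiation in the model. An I above one points to masking. Keep the arms separate unless the interval rules out meaningful distortion.
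5. Examine the raw forces, since a ratio cannot separate stronger mutants from weaker controls.
6. Image the sensor arm, remembering that it may be partly treated. Also load sensor-free cells briefly with Fura-2, so that buffering lasts only for the assay. Measure time to 80% decay, which can lengthen even when amplitude and decay constant look normal.
7. If you see rescue, assay phospho-AMPK, phospho-pyruvate dehydrogenase and BiP transcripts, and test parvalbumin as an unrelated buffer. Verify where it localizes, since nuclear protein may do little for force.

The evidence covers one patient background, and the local Ca²⁺ mechanism is inferred. Your own arms must establish the size of any bias.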